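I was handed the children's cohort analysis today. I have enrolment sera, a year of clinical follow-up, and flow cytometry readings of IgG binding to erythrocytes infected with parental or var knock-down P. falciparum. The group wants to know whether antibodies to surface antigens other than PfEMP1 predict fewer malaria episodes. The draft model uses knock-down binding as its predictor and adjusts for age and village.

These readings arise when IgG attaches to anything exposed on an intact infected cell. Suppressing var transcription apparently leaves some PfEMP1 there, enough to explain perhaps half of knock-down binding. My model could therefore credit other antigens with protection associated with PfEMP1. Halving every value would fix nothing, since children differ in their antibodies.

I need a better predictor first. I will use a matched SBP1 knockout if we have one. Otherwise, I will give intact knock-down trophozoites 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash, and restain alongside mock-treated cells of both lines. RIFINs reportedly withstand that dose, though not 1 mg/mL.

After subtracting uninfected-cell and naive-serum backgrounds, I will enter the new baseline signal, T, as other-antigen binding, and mock parental minus T as PfEMP1 binding.

Leftover PfEMP1 is only an inference, so I will look for a plateau across 0, 5 and 10 µg/mL and blot for RIFIN and STEVOR survival. I must also confirm that our PfEMP1 variant is trypsin-sensitive.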